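An enzymologist naturally assumes that if omitting a protein stops a reaction, its chemistry was needed. But a truncated form of the ligase HUWE1 can make ubiquitin chains with a carrier protein incapable of carrying ubiquitin, and none without it. How that protein helps is unknown.

Now consider someone identifying marrow cells with fluorescent antibodies. Mast cells glow dimly with the antibodies and not without them, apparently displaying the markers sought. Yet irrelevant antibodies stick too, probably to their granules. In each case, the control removed an entire object when the question concerned one property.

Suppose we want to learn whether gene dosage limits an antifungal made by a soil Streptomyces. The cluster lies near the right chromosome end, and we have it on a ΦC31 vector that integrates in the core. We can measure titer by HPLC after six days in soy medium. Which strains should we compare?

Our addition also has two properties, being extra and being somewhere new, and leaving it out removes both together. Dosage corresponds to the carrier's chemistry or the antibody's specificity, while location could supply a gain that we wrongly assign to it. Here, though, an inactive substitute won't help, since a dead cluster cannot report on its location. We need a working copy that isn't extra.

Such a relocated copy can equal two, or add nothing. Laboratories disagree, so measure it. Delete the native cluster, including the regulatory and resistance genes carried on the construct. Integrate the construct into both that strain and the parent, verify copy number, and ferment several clones beside empty-vector controls. Relocated minus empty-vector titer estimates the effect of moving. Two-copy minus relocated titer tells you what having both copies adds.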